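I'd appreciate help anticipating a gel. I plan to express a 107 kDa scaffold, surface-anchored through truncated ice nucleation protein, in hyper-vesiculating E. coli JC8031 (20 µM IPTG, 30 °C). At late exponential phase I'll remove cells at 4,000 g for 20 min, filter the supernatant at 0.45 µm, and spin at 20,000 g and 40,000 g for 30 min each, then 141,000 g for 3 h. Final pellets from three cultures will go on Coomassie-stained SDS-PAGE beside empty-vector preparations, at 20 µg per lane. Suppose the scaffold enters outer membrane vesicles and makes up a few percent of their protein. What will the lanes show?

Consider what your cells experience as they grow. JC8031 has a defective Tol-Pal system, so its outer membrane is loosely tethered and sheds vesicles continuously. With mild induction at 30 °C, the scaffold is made at a moderate rate, reaches that membrane and leaves with the blebs. These cells are leaky, and some will lyse, so I would consider whether scaffold on membrane fragments could supply your band. However, you harvest before prolonged starvation, remove cells gently, and then filter and clear twice. Some small fragments will survive, but they would have to contribute a large share of the protein to change the pattern. That is unlikely against this strain's heavy vesicle output, and you are already supposing that the vesicles carry the scaffold.

Once released, the scaffold spends hours exposed in the medium and centrifuge, where proteases such as OmpT could nick its linkers. A few percent of 20 µg is roughly 0.4 to 1 µg, whereas ordinary Coomassie detects around 0.1 µg. Most of it would therefore have to be cleaved for the band to disappear. With cold spins, faint smaller products are more likely than wholesale loss.

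You should see a distinct, moderate band near 107 kDa in all three scaffold preparations, with no comparable band in the empty-vector lanes. That assumes 107 kDa includes the anchor, and repetitive or linker-rich fusions can run somewhat high. Both sets of boiled samples should be dominated by OmpC, OmpF and OmpA at roughly 35 to 40 kDa, with a similar background of weaker outer membrane and periplasmic proteins. The scaffold will be much fainter than the porins, but should stand out in the less crowded upper gel. This will show that it is recovered in the vesicle fraction, although the gel alone will not show which way it faces.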